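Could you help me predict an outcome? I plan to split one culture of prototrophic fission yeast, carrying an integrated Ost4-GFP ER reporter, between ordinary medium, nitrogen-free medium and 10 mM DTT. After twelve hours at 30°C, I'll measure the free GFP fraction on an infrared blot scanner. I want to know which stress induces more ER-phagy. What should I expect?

People often worry about clones expressing different amounts of reporter, but your samples all come from one culture.

I would ask instead whether a treatment touches anything between the event and its detection, because a weakened link there makes the event look smaller. Electrophysiologists meet this logic when they empty a neuron's vesicles with sucrose. The sucrose can also worsen electrical access to the cell, so the next response understates refilling.

Your link is the vacuolar proteolysis that releases GFP, and DTT can inhibit it. Starvation may therefore win on the blot even if DTT captures more ER. Evidence for that reversal is limited, and inhibited digestion is its plausible but unproven explanation. Still, less cleavage under DTT would leave your question open.

To answer it, repeat the three conditions in fsc1Δ cells, where autophagosomes accumulate because fusion with the vacuole is defective. At twelve hours, fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. Count autophagosomes containing a membrane ring in more than 50 cells per condition, selecting cells by one rule. Leave ordinary autophagosomes out of that score, since they include bulk autophagy. Rank the stresses by these double rings per cell, supported by imaging of vacuolar GFP in your original strain.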